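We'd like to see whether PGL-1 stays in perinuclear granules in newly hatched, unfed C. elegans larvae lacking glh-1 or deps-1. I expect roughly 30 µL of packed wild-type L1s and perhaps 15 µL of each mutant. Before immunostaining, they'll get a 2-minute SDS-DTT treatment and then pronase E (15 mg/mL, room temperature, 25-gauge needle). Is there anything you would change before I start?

Yes, give each genotype its own stopping point until you know they can share one. Going by unsystematic experience, some strains are ready in about 7 minutes and others take half an hour. With a time chosen on wild type, poor antibody access could pass for loss of PGL-1.

Also bring all pellets to 15 µL, since larger ones give the impression of digesting faster. Rehearse with coded, age-matched duplicates on two separate days, keeping reagents and shearing constant. A spare 30 µL wild-type pellet will show whether volume matters for you.

View 1–2 µL under a dissecting microscope every few minutes from minute 5. When you first see more worm pieces and single cells, which look like dust at 100x, stop that tube with 900 µL of L15-FBS per 100 µL of pronase. Before scoring granules, make sure both germ cells are present and a control antibody stains internally.

If the rehearsal times line up, use that time and check the occasional drop. If they don't, follow every tube in the real experiment.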